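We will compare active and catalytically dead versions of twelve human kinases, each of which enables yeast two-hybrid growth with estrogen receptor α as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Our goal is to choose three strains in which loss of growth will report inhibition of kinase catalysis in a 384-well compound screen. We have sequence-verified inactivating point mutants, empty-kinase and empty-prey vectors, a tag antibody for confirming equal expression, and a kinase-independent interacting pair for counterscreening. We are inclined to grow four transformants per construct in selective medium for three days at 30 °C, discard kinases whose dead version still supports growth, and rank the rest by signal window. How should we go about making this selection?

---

An inactivating mutation can destabilize a kinase, so absent growth might reflect absent protein. The tag antibody already addresses that possibility. A kinase that merely bridges bait and prey should usually work when dead, and the proposed discard rule removes it.

An active kinase might also phosphorylate the receptor's own activation region and switch on the reporter without 14-3-3β. That would undermine a claim about the interaction, but growth would still require catalysis and would still fall when the kinase was inhibited. For this screen, growth with empty prey need not disqualify a strain.

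Active and dead kinases also differ in what they do to yeast proteins. Many human kinases slow yeast growth through their catalytic activity. An inhibitor would then reduce reporter expression while relieving that burden. Complete inhibition should still resemble the dead mutant and stop growth, but partial inhibition is more realistic because yeast exclude and export many compounds. If reporter output initially exceeds what growth requires, halving kinase activity could leave growth unchanged or even improve it, and a real inhibitor would be missed. Ranking by signal window penalizes severe toxicity, but after three days a moderately burdened strain may have reached the same plateau as a healthy one. The dead version cannot expose this cost in selective medium, because its reporter is off. Four transformants would simply reproduce the same hidden effect.

Keep the proposed comparison, expression check and discard rule, with two additions. First, compare growth rates of active, dead and empty-kinase strains in medium that maintains the plasmids without selecting for the reporter, and set aside kinases that impose a clear cost. Second, measure the selective window over time in 384-well plates, ranking by separation relative to well variability before cultures plateau. Hidden toxicity is reasonably likely in some of the twelve, though which ones cannot be predicted here. Take the three best remaining strains into the screen, reserving the kinase-independent pair for counterscreening hits.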